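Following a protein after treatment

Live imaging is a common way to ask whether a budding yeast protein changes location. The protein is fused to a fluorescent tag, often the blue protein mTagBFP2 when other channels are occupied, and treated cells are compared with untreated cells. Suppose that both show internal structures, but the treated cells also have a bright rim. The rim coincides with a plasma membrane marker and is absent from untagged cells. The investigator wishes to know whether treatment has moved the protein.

Such a rim must first be reproduced with a different fluorescent protein. Many mTagBFP2 fusions appear spuriously at the plasma membrane, and a single construct may do so only in some experiments. Chance can therefore resemble a response. Because the fluorescence really comes from the tag and really lies at the membrane, it passes both controls. Switching termini retains the suspect fluorophore, and healthy growth does not prove correct targeting.

Substitute GFP without altering the promoter, linker, tagged end or copy number. Examine the two fusions in parallel, with and without treatment, on three or more days, and calculate the proportion of rimmed cells for each day. Accept relocalization only when it consistently accompanies treatment with GFP as well. A rim confined to mTagBFP2 is reported as a probable artifact, although the internal pattern often remains usable once checked against organelle markers.

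This behavior is known qualitatively from one laboratory's log-phase cultures at 30 °C. Its cause and frequency are unknown, and any individual rim may prove genuine.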